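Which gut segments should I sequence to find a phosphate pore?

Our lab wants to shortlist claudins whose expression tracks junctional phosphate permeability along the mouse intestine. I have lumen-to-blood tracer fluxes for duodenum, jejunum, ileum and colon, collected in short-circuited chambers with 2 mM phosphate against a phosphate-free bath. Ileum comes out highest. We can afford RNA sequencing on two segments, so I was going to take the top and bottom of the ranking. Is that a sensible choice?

A shortlist built on that ranking could pick out claudins that merely share a location with phosphate carriers. Mouse ileum is rich in NaPi-IIb, and saturation at 2 mM does not remove its contribution. Even segments with little carrier may absorb largely through cells.

Before sequencing, rank the segments again. In adjacent pieces at zero voltage, measure absorptive flux (Jab) and the opposite flux (Jba), the latter with 2 mM labeled phosphate on the blood side and none in the lumen. Put a confidence interval on Jab/Jba. Where it lies close around one, your value holds. Where absorption wins, Jab − Jba estimates the active part, and you should use P ≈ Jba/C. The inflation factor, Jab/Jba, can differ between segments, so the order may change.

There is too little evidence to supply a standard correction, which is why each segment needs testing. Secretion and edge damage can raise Jba, so mount carefully and check the extremes with dilution potentials. Then sequence the segments with the highest and lowest passive permeability.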